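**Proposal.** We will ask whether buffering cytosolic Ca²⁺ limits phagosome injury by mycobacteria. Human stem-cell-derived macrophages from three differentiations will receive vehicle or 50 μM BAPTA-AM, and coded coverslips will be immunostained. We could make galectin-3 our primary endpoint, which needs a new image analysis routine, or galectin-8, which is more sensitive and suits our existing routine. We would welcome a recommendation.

**Review.** Both endpoints are indirect, because the drugged cell has to assemble the signal that you count. A broad perturbation can change that assembly independently of the process under study. In yeast, for instance, mating pheromone raises reporter protein per cell even from promoters it doesn't regulate, by an unknown mechanism, and so mimics gene induction.

Your broad perturbation is chelation, and the vulnerable step is the gathering of galectin on a ruptured membrane. The yeast example can't give us the direction, but in these macrophages it is known to be downward for galectin-8. With that endpoint, you would report almost complete protection even if injury had increased.

I recommend writing the new routine. Galectin-8 can need a local leak of Ca²⁺ to be recruited, and BAPTA-AM removes its signal while sparing that of galectin-3. Segment the two channels independently, since searching within galectin-8 masks would carry the bias over. Add an equimolar EGTA-AM arm, which should spare galectin-8, and uninfected controls throughout. Compare damage by the infection-dependent increase in galectin-3 compartments, stating that this mainly reflects extensive lesions. Present galectin-8 as a separate response, including the fraction of galectin-3 compartments that carry it.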